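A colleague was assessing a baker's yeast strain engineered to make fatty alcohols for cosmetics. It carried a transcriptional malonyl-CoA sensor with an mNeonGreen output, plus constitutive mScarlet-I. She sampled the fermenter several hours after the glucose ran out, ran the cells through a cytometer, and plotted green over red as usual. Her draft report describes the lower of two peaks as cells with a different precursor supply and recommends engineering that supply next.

The recommendation is premature, because this plot could arise with identical sensor expression in every cell. In glucose-exhausted cultures, a portion of the cells, sometimes more than half, can become strongly acidic. Those cells lose mNeonGreen fluorescence but keep mScarlet-I fluorescence, even though the commonly listed pKa values look alike. At pH 5, a rough calculation puts the ratio about threefold lower.

She should make mScarlet-I the sensor's output and confirm that it still responds to a known stimulus. After gating away doublets and budding cells, she should report red pulse height divided by forward-scatter height. Constitutive strains for each protein need to go through the same glucose exhaustion. The red control should scale with scatter and form one normalized peak. If the green control forms two, her original split is no evidence about malonyl-CoA.

She can then add pHluorin2 to the red-only strain, calculate violet-excited over blue-excited emission, and fit two Gaussian components, the lower being acidic. Only a difference in red/scatter between those groups would justify considering precursor supply, and unequal growth could still contribute.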